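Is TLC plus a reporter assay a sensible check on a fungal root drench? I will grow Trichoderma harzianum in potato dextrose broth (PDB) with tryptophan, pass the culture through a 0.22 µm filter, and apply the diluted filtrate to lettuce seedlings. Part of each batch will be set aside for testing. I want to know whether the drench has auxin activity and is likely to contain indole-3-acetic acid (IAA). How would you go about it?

Best answer: Yes, test the PDB filtrate. The time to distrust a PDB result is when a living fungus will meet the plant on a different medium, because some Trichoderma strains that yield IAA in supplemented PDB give none detectable in dilute plant medium. Your filter removes the fungus, and the liquid you test is the liquid you apply. There is no second growth medium to investigate.

1. Incubate uninoculated PDB with tryptophan beside your cultures and filter it identically. This is the blank for both the assays and the lettuce.
2. Take the test portion when you prepare the drench. Keep it cold and dark, since IAA degrades in light.
3. Bring 30 mL to pH 3 and extract it with 15 mL of ethyl acetate in darkness. Do the same with the blank and with a portion spiked with IAA to check recovery.
4. Dry the organic phase and redissolve it in 50 µL of ethyl acetate.
5. Run 5 µL beside an IAA standard on silica in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1).
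6. In a fume hood, spray with van Urk and Salkowski reagents (1:3), then heat at 90°C for 7 min. Look for a spot that matches the standard in position and colour, and compare it with the blank.
7. Give DR5::GUS Arabidopsis seedlings 10 µL of extract in 100 µL of Murashige and Skoog broth for 24 h, then stain them beside solvent, blank and IAA controls. Because extraction concentrates the sample, also test the drench at its working dilution.
8. Repeat with independent batches, and compare treated lettuce with lettuce given equally diluted blank.

A matching spot and staining above the blank let you report an auxin-active filtrate with a compound consistent with IAA. Mass spectrometry would confirm its identity. Go ahead with PDB and test each batch you apply.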